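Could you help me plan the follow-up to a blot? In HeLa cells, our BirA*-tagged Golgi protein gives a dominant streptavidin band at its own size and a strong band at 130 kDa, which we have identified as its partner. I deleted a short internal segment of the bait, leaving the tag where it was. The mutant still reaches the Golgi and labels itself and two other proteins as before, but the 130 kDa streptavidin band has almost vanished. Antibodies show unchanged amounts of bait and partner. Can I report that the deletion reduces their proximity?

Yes, that is the reasonable reading. A missing band misleads when the protein accepts biotin so poorly that it stays faint even beside an active ligase. In that situation you would move the ligase onto the partner before concluding anything. Your full-length bait, however, labels this very partner strongly in the same cells with the same enzyme. It is a good substrate, and you have not altered it. You can go ahead with the ordinary comparison.

1. Grow the full-length, deletion and ligase-only lines together, with the same biotin concentration and labeling time. The control identifies nonspecific labeling and naturally biotinylated carboxylases, one of which runs near your partner.

2. Load equal amounts of protein on one gel and choose exposures that do not saturate the bands you will measure.

3. Probe matching strips with streptavidin and with antibodies to bait and partner, then realign them. This documents band positions and unchanged protein levels in the samples you will publish.

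4. Subtract the control background from the partner band and express the remainder relative to the amount of bait detected by antibody. If the carboxylase interferes, capture the biotinylated proteins on streptavidin beads and probe the eluate for the partner.

5. Show the Golgi staining and the two unchanged neighbor bands alongside. They establish that the mutant is in the right compartment and that its ligase works.

6. Repeat with independent cultures and report the spread.

If the loss holds, write that the deleted segment is needed for normal proximity between the partner and the tagged end of your bait. The blot does not show that the segment is a direct binding site, because a deletion could also reorient the ligase or displace a bridging protein. A claim of direct contact would need a binding assay.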